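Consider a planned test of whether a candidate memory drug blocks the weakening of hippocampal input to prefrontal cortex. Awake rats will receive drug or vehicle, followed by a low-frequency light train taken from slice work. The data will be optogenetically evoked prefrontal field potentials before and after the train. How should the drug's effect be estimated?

Write a vehicle rat's change as D + P, where D is drift under test pulses and P is the train's effect. If the drug only blocks a fraction f of P, a treated rat changes by D + (1 − f)P. The groups differ by fP, so when P is near zero, even a perfect blocker looks inactive.

Slices cannot supply P. In awake mice, one orbitofrontal session at 5 Hz or theta-burst barely shifts striatal responses relative to controls, for unidentified reasons. Two five-minute 60 Hz blocks, 14 minutes apart, depress them strongly, though a synaptic origin is unproven. Meanwhile, 1 Hz terminal stimulation reduces transmission in several other pathways, and results vary between laboratories. In these rats, P must be measured.

Time-matched rats given only test pulses supply D. Record 30 minutes before and after induction, average electrodes within rats, and calculate, with a confidence interval across animals:

P = mean change with the train − mean change without it.

This gives the effect's size without identifying its mechanism. Add rats if it is imprecise. If it is clearly negligible, confirm that responses can change, then adjust dose, pattern or site. Begin drug testing when P is clearly and persistently negative.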